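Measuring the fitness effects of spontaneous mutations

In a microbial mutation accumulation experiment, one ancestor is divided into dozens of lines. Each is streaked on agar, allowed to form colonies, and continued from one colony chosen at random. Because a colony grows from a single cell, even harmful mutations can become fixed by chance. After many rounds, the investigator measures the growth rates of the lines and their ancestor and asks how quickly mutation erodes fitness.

The answer depends on how cells leave each colony. A toothpick samples only one region, and regions differ: the expanding edge is thought to reward rapid growth, and the starved center endurance. Touching the same place every time repeats that selection. Center picking yields slower, more stress-tolerant lines and exaggerates the decline in growth rate, whereas edge picking understates it. The remedy is to mix the whole colony before passing any of it on.

1. Mark each plate before inoculation, and afterward use the isolated colony closest to the mark.
2. At a constant colony age, collect all of it, rim included, while avoiding its neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, so that all viable cells are equally likely to become the next founder.
4. Plate promptly, at a dilution shown in a pilot to give well-separated colonies.
5. Periodically count viable cells per colony, N, by dilution plating. Each transfer represents about log₂N generations. Express fitness changes per generation, since larger colonies contain more doublings.

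Faster mutants still gain ground while a colony grows. Beneficial mutations may be over-represented by a fifth to a third, and harmful ones are under-represented. These figures depend on the model, and the excess could approach twofold. To assess it, simulate growth to your N, draw one random founder, and repeat for your number of transfers, with and without mutations that affect growth. Compare mean fitness, variance among lines, and the fraction exceeding the ancestor with your observations. Report all compatible combinations of mutation rate and beneficial fraction, and count mutations by sequencing.

Evidence for the regional effect is limited to E. coli on rich medium, and its genetic basis is unknown. For lines already picked from one region, state which, and test their stress survival against the ancestor's.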